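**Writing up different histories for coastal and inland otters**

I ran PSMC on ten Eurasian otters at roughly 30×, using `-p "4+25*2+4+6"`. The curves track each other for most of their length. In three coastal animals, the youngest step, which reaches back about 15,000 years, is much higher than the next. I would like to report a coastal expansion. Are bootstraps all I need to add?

**Best answer**

No, because bootstraps reuse your interval boundaries and can reproduce an artifact of those boundaries. One elevated step is weak evidence of expansion.

Add runs with `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` for all ten otters, with other options unchanged. If the coastal step drops away under either, it was probably false. Keep your original runs in contention, though. Breaking up the first interval can also manufacture peaks, so some of your seven clean otters could get worse, even under both new patterns.

Compare the three curves otter by otter, and pick whichever has the smallest isolated jump above adjacent intervals. Ending up with mixed patterns is fine if you list them and show the alternatives. Leave multi-interval rises alone, and regard a spike that never disappears as unresolved.

Then confirm that the deep history is stable and bootstrap your picks. A coastal expansion should span several intervals and distinguish the groups under a common pattern as well. Test it with SMC++ too, since a tidier curve may still be wrong and PSMC is unreliable within about a thousand generations of today.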